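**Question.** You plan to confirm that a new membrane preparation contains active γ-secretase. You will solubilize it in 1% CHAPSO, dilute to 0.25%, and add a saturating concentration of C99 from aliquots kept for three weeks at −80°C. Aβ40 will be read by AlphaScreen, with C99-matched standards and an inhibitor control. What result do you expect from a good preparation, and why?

**Model answer.** Excess detergent is the obvious concern, but dilution to 0.25% brings CHAPSO to the normal assay level.

Less obviously, one component has been stored, and molecules can continue to associate after being put away. The bonding proteins SpyCatcher and SpyTag, for example, apparently keep coupling in stored gel samples, even after boiling. Frozen C99 has its own artifact, probably from aggregates that join beads together. It shows when product is scarce, as scatter, lags or steps at low substrate, which is why Km measurements need newly purified C99 and a test of proportional dilution.

This experiment uses only saturating substrate, where frozen C99 still supports high activity, and no Km is sought. The aliquots are therefore suitable. I would run the check as written and expect a strong Aβ40 signal that falls towards background with the inhibitor.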